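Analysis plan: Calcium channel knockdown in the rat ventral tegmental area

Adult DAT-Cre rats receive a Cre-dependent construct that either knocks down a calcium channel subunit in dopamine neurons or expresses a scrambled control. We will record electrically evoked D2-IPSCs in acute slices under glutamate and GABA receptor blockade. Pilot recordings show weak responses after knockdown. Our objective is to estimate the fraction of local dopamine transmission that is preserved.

The primary outcome will be the amplitude that resists the α2 agonist UK14,304. Untreated amplitudes could exaggerate preservation, because stimulation also recruits norepinephrine axons that activate D2 receptors and are unaffected by the knockdown. Such input can approach half of a small residual. Its size in this species and region is uncertain, so we will measure it in both groups.

One cell per slice will be stimulated every minute. Three stable peaks will be averaged before treatment (B), after eight minutes of 1 µM UK14,304 to suppress those axons (U), and after eight minutes of 1 µM idazoxan to verify reversal.

Preservation will equal 100 × mean U(knockdown) / mean U(scrambled). We will average within rats, then across rats, and bootstrap rats for confidence intervals. The ratio of B values will be secondary.

Comparable B − U values will support a spared input. Failed recovery will suggest rundown, while matching values of (B − U)/B will also raise concern about drug effects on dopamine neurons. Conclusions will concern drug-resistant transmission, as suppression may be partial.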